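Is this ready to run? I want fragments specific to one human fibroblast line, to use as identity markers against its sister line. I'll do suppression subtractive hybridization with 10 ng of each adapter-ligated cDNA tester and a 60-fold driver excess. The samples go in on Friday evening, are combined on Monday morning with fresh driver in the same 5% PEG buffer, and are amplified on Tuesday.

Best answer: Your weekend takes one step to an extreme, about 60 hours. Treatments that improve a product's quality can, carried far enough, leave little to collect. The recipe that strongly induces gas-exchange cell markers in adult lung organoids can, for unknown reasons, make intact cells hard to recover.

Here the subtraction improves while the supply of single-stranded tester dwindles. Those strands must pair on Monday to give amplifiable hybrids with both adapters, and fresh driver contributes no adapters. Past roughly 18 hours in unchanged buffer, you risk getting no library and no markers.

So it isn't ready, because a long first hybridization needs a stronger push in the second. Start on Saturday to give about 45 hours. Combine without denaturing the samples, bring the whole mixture to 15% PEG, and leave it for 24 hours at 68 °C. If you can't add PEG, use an 8-hour first step and accept weaker enrichment.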